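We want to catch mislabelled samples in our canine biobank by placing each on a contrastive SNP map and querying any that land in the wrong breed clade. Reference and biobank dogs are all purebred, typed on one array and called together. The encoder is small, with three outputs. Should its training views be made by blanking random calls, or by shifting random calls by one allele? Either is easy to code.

Platform differences would be the usual concern, but one array and joint calling largely dispose of that.

Your options differ in whether the network can see where its input was altered. If it can, everything else is dependable, and it probably learns to identify individuals from exact details. If any value might be false, it has reason to rely on broad patterns, which relatives share.

Blanking is the visible alteration, and your biobank dogs are strangers whom the encoder must place by resemblance. More of them would land in the wrong clade, and you would chase labels that were correct all along. The mechanism is unproven, but for well-separated breeds the cost is around fourfold in classification error, and extra blanking won't recover it.

So choose the one-allele shifts. Give each view its own probability, drawn uniformly from near zero to 0.99, and move selected calls from 0 or 2 to 1, or from 1 to 0 or 2 at even odds. That ceiling is biologically absurd, but it does no apparent harm to clade assignment. If you also want blanking, add it after the shifts at a separately drawn rate, purely as a supplement.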